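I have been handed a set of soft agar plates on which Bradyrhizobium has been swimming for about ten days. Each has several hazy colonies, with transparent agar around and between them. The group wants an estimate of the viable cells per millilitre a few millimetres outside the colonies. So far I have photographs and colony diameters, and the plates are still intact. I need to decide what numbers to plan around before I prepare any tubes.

Clear agar near these colonies can be densely populated. I should expect roughly 10⁷ CFU/ml at 4 mm beyond the edge and 10⁸ between colonies. Assigning the edge a broth-like visibility threshold and extrapolating a steep exponential decline gives about 10⁵, potentially 100-fold too low. Thin agar can hide many cells, and swimmers may travel ahead of visible growth. These guides come from one strain in 0.35% agar, so I will check by sampling measured distances and plating dilutions from 10⁻² to 10⁻⁶, with an uninoculated plate as my blank.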